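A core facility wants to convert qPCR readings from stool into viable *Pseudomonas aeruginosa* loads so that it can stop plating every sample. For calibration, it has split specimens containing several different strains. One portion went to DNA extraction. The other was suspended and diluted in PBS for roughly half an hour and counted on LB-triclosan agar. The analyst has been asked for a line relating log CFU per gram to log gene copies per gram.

Suppose viable load L and gene copies G follow log L = a + b log G. Plates report M = rL, where r is the fraction of viable cells that produce colonies. Substitution gives

log M = a + b log G + log r.

A constant r below one lowers the intercept. Differences between strains add scatter, and any dependence on load distorts the slope.

All three are plausible here. PBS handling can leave this normally resistant species alive but much less able to form colonies on LB-triclosan, to a degree that depends on strain and apparently on plating density. The analyst could mistake the missing colonies for DNA from dead cells. Regression on these data cannot separate log r from the true relationship.

We therefore need log r near zero. Recount fresh split specimens on triclosan-free Vogel–Bonner minimal agar, calculate M = colonies × dilution factor × homogenate mL ÷ (plated mL × grams), and refit. Substituting LB for PBS throughout is an alternative that requires validation in stool.

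Because the evidence is narrow, first confirm that identically handled pure cultures give similar counts on selective and plain agar.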